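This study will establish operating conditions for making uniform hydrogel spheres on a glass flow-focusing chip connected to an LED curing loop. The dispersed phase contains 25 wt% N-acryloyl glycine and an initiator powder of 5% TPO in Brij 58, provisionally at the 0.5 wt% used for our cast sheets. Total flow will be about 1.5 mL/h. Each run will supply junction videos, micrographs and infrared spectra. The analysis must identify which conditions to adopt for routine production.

Powder loading will be the primary factor. A flow sweep at 0.5 wt% alone could miss the useful conditions, since the accompanying surfactant reduces interfacial tension and favors jetting at a chip junction just as at a coaxial nozzle.

We will measure film gel times by photorheology across tenfold dilutions and advance the lowest loading that gels reproducibly. The default will be 0.001 wt% whole powder, supplied as 10 mg of a 0.1 wt% stock per gram of feed. Monomer will remain at 25 wt%, near pH 3 and free of calcium. Exposure will be 20 minutes or ten gel times, whichever is longer, requiring at least 0.5 mL of illuminated loop.

Flows will then be tuned for dripping. A condition will pass if about 100 spheres measured in oil have a diameter standard deviation below 10% of their mean and FTIR confirms conversion. Undercured conditions will first be repeated with longer exposure.

Because the default comes from another geometry and the mechanism is inferred, we will compare junction videos across loadings at fixed flows.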